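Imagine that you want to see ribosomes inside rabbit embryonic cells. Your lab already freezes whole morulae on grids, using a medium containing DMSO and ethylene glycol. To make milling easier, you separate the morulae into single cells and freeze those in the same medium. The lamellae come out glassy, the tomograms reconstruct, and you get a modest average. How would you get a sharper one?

You might collect more, but first lower the cryoprotectant. Smaller samples cool faster and need less, and any extra makes protein harder to distinguish from solvent, so particles align worse. The ice looks perfect either way. In the mouse, single 6/8-cell blastomeres vitrify with 2.33% of each agent, about a third of the whole-embryo dose, while 1.75% falls short. We cannot assume that rabbit cells share that threshold. So freeze a descending series until crystals appear, and take the lowest dose that works reliably. Then measure what you gained, holding thickness and defocus constant.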